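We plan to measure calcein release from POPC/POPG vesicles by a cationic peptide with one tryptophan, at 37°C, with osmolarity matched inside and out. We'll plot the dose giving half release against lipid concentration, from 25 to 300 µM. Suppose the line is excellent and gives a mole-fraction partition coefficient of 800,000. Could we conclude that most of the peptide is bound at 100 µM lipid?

Osmotic stress is the usual objection to leakage data, but your matched solutions dispose of it. My concern is that you would be counting molecules by what they do. When several steps separate binding from an irreversible effect, the fitted constant may absorb those steps and still give a beautiful line.

Here dye escape follows insertion, translocation and defect formation, which is possibly why leakage coefficients can exceed tryptophan-derived ones by up to about eightfold. Your value implies 59% bound, whereas 100,000 would imply 15%, so "most" could be a small minority. The evidence covers only one system, so don't simply divide by eight.

Report the coefficient as apparent, and measure free peptide in matching dye-free samples. Excite at 280 nm, subtract vesicle blanks, and fit two log-normal bands, fixing one's position and width from a known concentration of peptide in buffer. That band's amplitude relative to the reference gives free peptide, and the remainder is bound. Repeat across your peptide and lipid concentrations, since the coefficient can rise and fall with either.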